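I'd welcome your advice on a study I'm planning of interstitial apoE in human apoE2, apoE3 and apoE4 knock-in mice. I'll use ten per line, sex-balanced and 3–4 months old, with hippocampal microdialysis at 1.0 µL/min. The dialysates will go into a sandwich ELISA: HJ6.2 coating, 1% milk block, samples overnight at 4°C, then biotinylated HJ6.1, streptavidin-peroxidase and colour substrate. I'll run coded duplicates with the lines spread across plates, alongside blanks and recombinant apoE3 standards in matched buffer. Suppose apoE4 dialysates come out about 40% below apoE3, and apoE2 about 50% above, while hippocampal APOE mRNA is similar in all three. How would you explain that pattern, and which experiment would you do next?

The likeliest explanation is isoform-dependent handling of apoE after transcription, especially clearance, and I would next measure its turnover.

Similar mRNA argues against different transcription. ApoE2 binds the LDL receptor very poorly, so it should linger and accumulate. ApoE4 binds well and tends to be less stable and less lipidated, which could increase its removal or reduce its secretion.

Could using only apoE3 standards create the pattern? The antibodies would have to over-read the substitution at residue 158 and under-read the one at 112. That is possible, but your order matches the familiar one in brain and CSF of such mice, so a real difference is much likelier. Adding apoE2 and apoE4 curves to one plate would firm up the exact percentages.

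For turnover, give a pulse of stable-isotope-labelled leucine and follow hippocampal apoE by mass spectrometry, using a peptide shared by all three isoforms. If clearance is responsible, label should disappear slowest from apoE2 and fastest from apoE4. Similar decay rates would point towards translation or secretion.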